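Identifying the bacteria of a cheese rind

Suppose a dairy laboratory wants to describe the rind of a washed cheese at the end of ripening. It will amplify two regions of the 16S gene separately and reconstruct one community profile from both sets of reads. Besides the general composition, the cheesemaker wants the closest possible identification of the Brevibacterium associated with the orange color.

A report based only on the combined run could understate how well Brevibacterium is resolved. In a mock community, combining two regions improves average resolution but leaves roughly 40% of species more ambiguous than their better region does. For rinds, where this is untested, assume only the average gain.

Reconstruct each region alone too, with identical reads, references and filters. In every run, merge groups by species, drop species below 0.1% and renormalize. Calculate ambiguity as exp(−Σ p ln p), where p is each candidate sequence's share of its species. Describe the rind from the combined run, and report all three values for Brevibacterium.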